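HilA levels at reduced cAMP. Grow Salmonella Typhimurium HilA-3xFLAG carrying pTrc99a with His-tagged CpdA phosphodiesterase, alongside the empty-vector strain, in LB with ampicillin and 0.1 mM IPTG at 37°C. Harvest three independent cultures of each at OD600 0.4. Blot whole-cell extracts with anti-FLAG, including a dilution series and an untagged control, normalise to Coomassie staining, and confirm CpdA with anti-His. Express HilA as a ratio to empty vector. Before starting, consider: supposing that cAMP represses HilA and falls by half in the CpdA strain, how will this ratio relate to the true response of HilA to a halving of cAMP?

Both strains share the vector, antibiotic, inducer and harvest density, and the dilution series keeps quantification within the linear range. Could excess CpdA alter HilA independently of cAMP? That would require a substantial expression burden or another relevant substrate. Submaximal induction of a small soluble enzyme is unlikely to impose such a burden, and marked slowing would be evident while growing to OD600 0.4. CpdA also strongly prefers cAMP, and an activity that only halves its preferred substrate is unlikely to deplete poorer ones appreciably. The ratio should therefore exceed one and approximate the true response to halving cAMP, within blot error. It need not equal two, since repression need not be proportional.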